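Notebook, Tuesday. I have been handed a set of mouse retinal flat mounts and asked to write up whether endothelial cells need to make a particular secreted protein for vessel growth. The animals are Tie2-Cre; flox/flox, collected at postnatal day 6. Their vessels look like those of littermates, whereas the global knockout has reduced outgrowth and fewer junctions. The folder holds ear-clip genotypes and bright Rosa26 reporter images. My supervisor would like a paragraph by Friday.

The only evidence of recombination in these vessels comes from Rosa26, which is not the locus I care about. My allele might recombine much less readily. Since the protein is secreted, a minority of intact cells could support the rest. Tie2-Cre starts long before retinal vessels grow, but that says little about completeness, and a later driver could reveal something it misses.

First I need to measure the floxed exon in retinal endothelial cells sorted during outgrowth. An in situ probe confined to that exon would also work. If I call the deleted allele fraction p, null cells make up at least max(0, 2p − 1) and at most p. Even 90% deletion would leave a functional copy in 10–20% of cells. If loss is partial, I will consider breeding flox/null pups, which need only one recombination per cell.

Next I want an independent driver. Cdh5-CreERT2 induced just after birth would do, with tamoxifen-treated Cre-only controls and the same deletion assay.

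The global knockout tells me to measure radial outgrowth and junction density. I will do so at several ages, concentrating on vessels formed after induction, and count the fraction of pups affected.

If the drivers disagree, I must compare both their efficiencies and their domains, remembering that Tie2-Cre also deletes in blood lineages. Findings from other groups are mixed, so I cannot assume either line is better without checking here.

For Friday I can write: "Retinal vessels showed no detectable defect in Tie2-Cre; flox/flox pups at postnatal day 6. Deletion was not measured and may be incomplete, so an endothelial requirement remains possible."

I will use "dispensable" only after showing timely, near-complete loss, preferably with agreement between drivers, and only for these traits and ages. Even then, compensation would be a question for combined deletions.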